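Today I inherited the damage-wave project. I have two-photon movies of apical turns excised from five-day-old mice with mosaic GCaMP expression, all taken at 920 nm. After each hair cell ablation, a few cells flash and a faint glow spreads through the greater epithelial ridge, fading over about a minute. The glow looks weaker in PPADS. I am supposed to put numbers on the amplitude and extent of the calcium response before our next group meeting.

My first impulse is to draw one big region around the glow, but I don't yet know that GCaMP produces it. This epithelium can brighten after injury with no sensor present, for a similar time and with PPADS sensitivity too. Including that light would inflate both of my numbers.

What I need most is a set of GCaMP-negative littermates, ablated at the same age, turn and depth, with identical power, gain and lesion size. I'll book several, since one flat movie could miss an intermittent signal. Its size relative to GCaMP isn't established, so I must measure it here.

I'll use GFP staining and standard-deviation projections to separate expressing cells from haze. After subtracting quiet background, I'll set F₀ from the 30 seconds before ablation and compare genotypes on F − F₀, since dim baselines inflate ratios. Both genotypes will get paired lesions before and during PPADS, plus drug-free pairs.

The crisp flashes are probably real. Until the controls are in, my slide will call the glow a PPADS-sensitive fluorescence increase.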